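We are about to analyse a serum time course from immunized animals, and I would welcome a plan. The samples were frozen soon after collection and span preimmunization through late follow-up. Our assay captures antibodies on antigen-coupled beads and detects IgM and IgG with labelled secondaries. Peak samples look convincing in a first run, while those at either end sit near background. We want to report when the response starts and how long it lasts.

First find out whether complement is concealing the weak samples. It survives freezing and can lower bead signals about two- to tenfold, shortening the apparent response even though peaks stay positive. Diluting further can restore abundant IgG yet leave scarce IgM undetected.

Prepare paired aliquots of early, peak, late and negative sera. Warm one of each pair to 56°C for 30 minutes, once, before dilution. Measure both isotypes in both aliquots at 1:20, 1:40, 1:80 and 1:160. Interference is likely if the heated-to-unheated fluorescence ratio is clearly larger than in negatives, or if dilution increases the unheated signal.

Derive a separate cutoff for each isotype, treatment and dilution from about 25 negatives, as their mean plus three standard deviations. Heating can raise background, so this matching matters.

Other groups report mixed results, so adopt heating only if your comparison shows cleaner separation without antibody damage. Then run the full course under the best condition, often heated 1:20. Check that antigen-free beads stay low and heated signals decrease with dilution, and report negatives as not detected under those conditions.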